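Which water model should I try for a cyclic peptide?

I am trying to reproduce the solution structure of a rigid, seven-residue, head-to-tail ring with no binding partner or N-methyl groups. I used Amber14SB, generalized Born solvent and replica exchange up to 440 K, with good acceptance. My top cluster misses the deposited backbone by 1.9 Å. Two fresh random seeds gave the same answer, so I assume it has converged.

Rerun with a higher top temperature, keeping your solvent and force field exactly as they are. A small ring may need two adjacent ψ angles to rotate at once, and with Amber14SB that barrier can hold at 440 K. New seeds inherit the barrier, while good acceptance only shows that temperatures are being swapped.

To choose the ceiling, find which φ, ψ and ω angles differ from the deposited structure and plot them along each continuous replica. Go hot enough to see repeated crossings both ways. If your cluster then fades at 300 K, it was probably a trap.

Next, try simulated tempering and, in a separate run, put Amber96 ψ parameters into Amber14SB as a diagnostic. Suspect the model's equilibrium preferences only if the cluster still wins with reversible crossings. Detailed evidence for this mechanism is thin, so call it likely but unconfirmed until you have checked.

If you just need a structure, cluster equal numbers of frames from both force fields under both samplers. The native basin tends to reappear, whereas artifacts usually differ.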